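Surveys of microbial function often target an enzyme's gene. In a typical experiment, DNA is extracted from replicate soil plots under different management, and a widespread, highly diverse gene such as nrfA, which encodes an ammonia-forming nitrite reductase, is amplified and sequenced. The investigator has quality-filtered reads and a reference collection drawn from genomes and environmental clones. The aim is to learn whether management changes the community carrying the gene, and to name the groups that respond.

The history of nrfA conflicts with that of its hosts: one gene clade can span several phyla, and one taxon can occur in several clades. A naive Bayesian classifier trained on plain lineages therefore scatters its bootstrap votes among unrelated taxa, leaving many operational taxonomic units (OTUs) named only as Bacteria.

The remedy is to write the clade into every rank:

`CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`

Votes then accumulate for a clade even when the phylum is uncertain. Assign each reference gene copy to a published clade using a protein tree, marking doubtful placements as unassigned. Retain environmental clones that fall within clades, and pad their missing ranks. Classify OTU representatives, starting at a permissive bootstrap cutoff of 50, and report the clade with the deepest supported taxon. More names need not mean correct names, so measure errors and choose the final cutoff with held-out references.

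Build the OTUs with OptiClust, starting at 97% similarity. Greedy clustering can absorb distinct sequences into large OTUs, coarsening names and obscuring treatment differences. Test the full table across about ten rarefactions.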